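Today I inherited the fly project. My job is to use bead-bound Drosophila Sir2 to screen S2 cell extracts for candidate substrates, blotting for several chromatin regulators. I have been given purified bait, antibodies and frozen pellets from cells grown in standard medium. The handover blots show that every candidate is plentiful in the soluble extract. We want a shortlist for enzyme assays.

Using those pellets would save time, but what would the bait recognize in them? It probably prefers acylated proteins, and the cells' sirtuins were free to remove those groups right up to harvest. I could discard real substrates despite beautiful inputs. Thawing into inhibitor would only protect whatever remains.

So I need fresh cultures. I will split them, giving half 10 mM nicotinamide for 24 hours and half vehicle. That exposure rests on thin evidence from mammalian cells, so I must check survival, candidate levels and acylation in S2 cells and adjust it.

For the acylation check, I will lyse spare cells with 10 mM nicotinamide and 1 µM trichostatin A, immunoprecipitate the candidates and probe for several marks. An acetyl blot alone could miss propionylation.

Both extracts will go onto Sir2 and tag-only beads overnight at 4°C, with no NAD⁺ added. Treatment could alter expression, so I will score recovery against the matching input. Candidates whose recovery rises go forward to deacylation assays, since nicotinamide also inhibits other sirtuins and cannot identify the responsible enzyme.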